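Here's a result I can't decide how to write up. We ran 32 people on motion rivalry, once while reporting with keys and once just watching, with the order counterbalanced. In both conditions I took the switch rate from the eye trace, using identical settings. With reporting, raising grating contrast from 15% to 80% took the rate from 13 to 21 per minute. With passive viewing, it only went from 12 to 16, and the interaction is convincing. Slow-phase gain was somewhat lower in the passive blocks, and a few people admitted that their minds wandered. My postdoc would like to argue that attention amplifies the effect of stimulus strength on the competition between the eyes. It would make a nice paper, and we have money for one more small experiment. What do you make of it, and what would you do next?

I wouldn't make the attention claim yet. My first suspicion is that your scoring compresses differences more during passive viewing. Misses cost more at high switch rates, while steady false detections inflate low ones. Lower gain could worsen both with identical settings, so the scoring alone could produce your interaction.

Lapses could also do it, by mixing normal rivalry with stretches of little measurable alternation. A real attentional effect is plausible, but reporting adds decisions and movements as well as attention.

Before spending anything, I would do the following:

1. Test the interaction on log rates. The increases are 62% and 33%, so it may well survive, but you need to exclude simple proportional slowing. Logs won't remove the effect of false detections.
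2. Degrade the reporting traces to match passive gain, noise and data loss at each contrast, then rescore them. This is the quickest diagnostic: if 13 and 21 become roughly 12 and 16, measurement is sufficient to explain the result.
3. Compare blocks matched for tracking quality, and inspect the duration distributions. A selective loss of brief periods suggests missed switches, while long stretches of weak nystagmus suggest lapses. Misses can affect periods of any length, so finding plenty of brief ones doesn't clear the scoring.

I'd spend the money on manipulating attention with no rivalry reports. Cross the two contrasts with two tasks, detecting occasional subtle changes in both gratings or doing a demanding auditory task. Present both streams throughout and collect answers after each trial, so that stimuli and movements match. Size the sample for a smaller interaction than you observed.

Include replay trials in every condition, with physical direction changes, a realistic range of rates and gradual transitions. Plot scored against true rate for each condition: the slope estimates the fraction detected and the intercept estimates false detections per minute, although replay is usually somewhat easier to score than rivalry.

If the interaction persists and exceeds what those errors can explain, your postdoc has a good case. Otherwise, write that contrast affects eye-derived switch rate more during active report, with the detection analysis alongside. That is useful to anyone running no-report experiments.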